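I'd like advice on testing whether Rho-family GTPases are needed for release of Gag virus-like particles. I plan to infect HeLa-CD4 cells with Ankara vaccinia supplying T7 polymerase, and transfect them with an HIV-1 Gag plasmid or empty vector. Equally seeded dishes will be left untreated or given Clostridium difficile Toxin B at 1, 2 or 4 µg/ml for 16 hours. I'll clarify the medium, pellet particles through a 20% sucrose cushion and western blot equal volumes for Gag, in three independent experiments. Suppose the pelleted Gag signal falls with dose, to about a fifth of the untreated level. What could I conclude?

You could conclude that Toxin B reduces pelletable Gag, but not that release requires Rho-family GTPases.

Toxin B rounds HeLa cells at nanograms per millilitre or less, so your doses are roughly a thousandfold higher, for 16 hours, in cells already stressed by vaccinia. Death, detachment or reduced T7-driven Gag synthesis could easily produce a dose-dependent fivefold drop. Equal seeding and equal loading volumes correct for none of these.

Blot the matching cell lysates, express release as pelleted Gag divided by total Gag, and measure viability. Use lower doses, added briefly once Gag expression is established. Reduced release with preserved cellular Gag and viability would support a role for these GTPases.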